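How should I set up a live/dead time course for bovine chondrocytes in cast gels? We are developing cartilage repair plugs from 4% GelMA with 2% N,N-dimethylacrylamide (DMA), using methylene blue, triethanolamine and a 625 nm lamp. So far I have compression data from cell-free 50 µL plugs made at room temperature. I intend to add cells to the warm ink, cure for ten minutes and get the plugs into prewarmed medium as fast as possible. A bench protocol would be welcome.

**Best answer:** The most important change is to cure and wash at about 4 °C, warming the cells only once the DMA has been washed out. A plug can be solid while most of its DMA remains unreacted, so prewarmed medium heats cells that are still surrounded by monomer, however fast you move. Cold greatly reduces the toxicity, probably by slowing uptake.

1. Stay at or below about 2% DMA. Set up the lamp in a 4 °C enclosure, and prechill the moulds and medium.
2. Harvest fresh cells for every batch, because hours of waiting harm them even on ice.
3. Dissolve the GelMA warm. Using cell-free ink, find the lowest temperature at which you can still pipette it. Add cells at that temperature and cast promptly.
4. Illuminate at 4 °C, starting with ten minutes at about 44 mW/cm². Cold slows curing and also sets gelatine physically, so confirm that a blank plug survives an hour at 37 °C.
5. Give each plug one or two ten-minute washes at 4 °C in about 3 mL of medium. Thicker plugs may need longer.
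6. Change the medium again, then transfer to 37 °C.
7. Stain on days 0, 1 and 7, ideally alongside plugs cured at room temperature, and look at cell shape, remembering that healthy chondrocytes often stay round. The first stain misses delayed death, while a dip to around two-thirds alive on day one may be followed by recovery.
8. Repeat your compression tests for both curing temperatures. Chilling before curing stiffens some GelMA formulations, so use the same chilling time in every batch.

Support for cold protection is limited to one fibroblast line and one chemistry, and the separate contribution of cold washing is unknown. First check that your chondrocytes tolerate the same period of cold without DMA.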